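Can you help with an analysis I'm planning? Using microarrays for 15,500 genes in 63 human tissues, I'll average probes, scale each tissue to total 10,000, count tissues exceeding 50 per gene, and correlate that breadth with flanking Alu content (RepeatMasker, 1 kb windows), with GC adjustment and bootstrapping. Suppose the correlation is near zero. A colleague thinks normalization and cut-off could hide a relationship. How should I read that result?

Let's put the scale next to the cut-off. If 15,500 genes sum to 10,000 in each tissue, the average gene gets about 0.65. A threshold of 50 is then nearly 80 times the mean. Even if we concentrated all the signal into the genes that pass, fewer than 200 could exceed it in any tissue. With a realistic distribution, we might get a few dozen at most, whereas a tissue really expresses many thousands.

Now we carry that into breadth. Across 63 tissues we have fewer than 12,600 possible positive calls, so mean breadth must be below one tissue per gene. Because the same abundant transcripts recur, nearly all genes will score zero, including most housekeeping genes. The exceptions will be extremely abundant transcripts, such as those for ribosomal proteins or albumin. We would be correlating Alu content with a nearly constant variable that mostly flags extreme abundance. GC adjustment cannot restore the lost information, and bootstrapping could just put a reassuringly narrow interval around it.

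So your colleague is right, and we should read the near-zero correlation as uninformative about Alu and breadth. First we check whether 50 was meant for another scale, such as the original array intensities. Then we redefine expression using detection calls or a background-based threshold, confirm that thousands of genes pass per tissue and that housekeeping genes approach 63, and rerun across several cut-offs alongside a threshold-free measure such as tau. Only if the correlation stays near zero would we conclude there is little relationship.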